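An agent compared with its absence receives credit for everything its presence does.

In fly larvae, the Gal4 driver used to express a transgene in muscle can itself shrink responses to single packets of transmitter. Comparison with wild type blames the transgene, whereas driver-only larvae reveal the offset.

In prime editing, merely targeting the DNA-nicking enzyme to a reporter can lower its protein without any edit. A non-targeting guide misses this, so editing is overestimated. Neither effect has a known mechanism.

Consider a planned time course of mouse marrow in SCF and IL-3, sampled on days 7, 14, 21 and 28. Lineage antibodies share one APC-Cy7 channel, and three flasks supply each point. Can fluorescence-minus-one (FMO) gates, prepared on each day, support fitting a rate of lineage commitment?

The FMO, like wild type or the non-targeting guide, lacks the general burden along with the specific activity, and so assigns both to the latter. Here the background also grows. Mast cells accumulate from about the second week and bind antibodies nonspecifically. Their broad, dim signal crosses the FMO boundary, so the fitted rate would partly describe mast cell outgrowth.

At every age, therefore, prepare an otherwise complete panel in which isotype controls replace the lineage antibodies, with the same fluorochromes and concentrations. Pretreat control and sample identically with heparin and Fc block to reduce binding. Set each day's boundary above the isotype's dim population, for example at its 99.5th percentile, and only then fit the curve.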